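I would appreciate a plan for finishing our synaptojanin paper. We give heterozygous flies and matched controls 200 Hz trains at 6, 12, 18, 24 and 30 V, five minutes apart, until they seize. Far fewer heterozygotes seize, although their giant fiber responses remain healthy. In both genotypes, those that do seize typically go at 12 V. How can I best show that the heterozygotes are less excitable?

Your responders seize at the same voltage in both genotypes, whereas a general rise in threshold should shift them upward too. The others may have been protected by the early trains, an effect that can apparently outlast five minutes and differ by genotype. It is not firmly established, so test it directly.

Allocate unstimulated flies of each genotype randomly to your full sequence or to just 24 and 30 V. Compare the percentage seizing in all four groups. Claim reduced baseline susceptibility only if the heterozygotes also resist the 24 V start.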